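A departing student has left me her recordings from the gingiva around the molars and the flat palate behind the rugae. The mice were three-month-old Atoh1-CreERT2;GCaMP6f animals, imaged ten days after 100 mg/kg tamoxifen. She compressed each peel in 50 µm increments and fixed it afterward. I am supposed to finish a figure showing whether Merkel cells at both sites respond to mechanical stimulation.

I will stain her fixed peels for keratin 8 (K8) and GFP before plotting any traces. For each site, the number I need is the GFP area overlapping K8 divided by the entire GFP area. With this driver it could be as low as a tenth, although that expectation is weakly supported and my stain will settle it here.

Simply plotting whatever brightened would be unsafe, because non-Merkel epithelium produces its own calcium rise when squeezed. Even a perfectly still, focused movie could show the wrong cell type.

Next I will align the stains with her movies and extract baseline-normalized changes from single K8-positive bodies, around 9–12 µm in diameter. Ragged patches and cells that stay bright are out. Wherever alignment fails, the legend will say "labeled epithelial cells."

Should too few confirmed cells remain, I will repeat the experiment using VGLUT3-Cre, which is much more selective here, and validate that cross at both sites. Around the molars I will restrict analysis to clustered cells, as isolated labeled ones usually are not Merkel cells.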